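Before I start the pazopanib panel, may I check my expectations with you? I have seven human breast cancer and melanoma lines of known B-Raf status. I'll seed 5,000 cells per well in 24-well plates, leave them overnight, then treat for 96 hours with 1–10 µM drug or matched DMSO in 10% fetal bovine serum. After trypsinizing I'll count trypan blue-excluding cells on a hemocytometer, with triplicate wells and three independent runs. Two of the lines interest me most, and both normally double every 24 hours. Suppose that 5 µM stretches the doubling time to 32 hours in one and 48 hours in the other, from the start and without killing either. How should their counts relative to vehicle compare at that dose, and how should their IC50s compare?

I start with what the count responds to, which is the number of recovered cells with intact membranes. Over 96 hours, vehicle cells double four times and increase 16-fold. A 32-hour doubling time gives three doublings, or 8-fold, and a 48-hour doubling time gives two, or 4-fold. If the drug did nothing, treated and vehicle counts would match.

Could the choice of readout create the difference? Trypan blue can pass early apoptotic cells as alive, and washing can remove detached ones, but with no killing neither has much to act on. Changes in cell size or metabolism could distort an ATP or tetrazolium assay, but leave a direct count alone. To fake a twofold gap, I would have to lose half the treated cells of just one line, which is implausible with complete trypsinization. The equal baseline doubling times also make these two lines directly comparable.

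I also wonder whether crowding could slow the controls and hide inhibition. They should reach roughly 80,000 to 160,000 cells, depending on overnight growth, in about 1.9 square centimetres. That is generally at or below confluence, so I would expect little compression unless the cells are unusually large. The sparsest wells will hold roughly 20,000 to 40,000 cells, so I would resuspend in about 100 µL to get enough on the grid.

I therefore expect about 50% of vehicle in the 32-hour line and 25% in the 48-hour line, a twofold difference reflecting real growth inhibition. The first line's IC50 is about 5 µM, and the second's is lower, being the dose that stretches its doubling time to 32 hours. Roughly 2 to 3 µM is plausible, but one dose doesn't fix the curve's slope, so the IC50s need not differ by exactly twofold. Your dose range should bracket both.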